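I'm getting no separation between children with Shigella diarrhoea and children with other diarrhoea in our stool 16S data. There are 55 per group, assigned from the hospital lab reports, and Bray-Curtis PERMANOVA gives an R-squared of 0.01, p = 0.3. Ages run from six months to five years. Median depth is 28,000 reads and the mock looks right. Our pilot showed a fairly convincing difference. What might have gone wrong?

My best bet is that your comparison group contains undetected Shigella. Hospital reports often rest on culture, which can miss half or more of the cases found by qPCR, especially after antibiotics or slow transport. Your depth and mock give no reason to resequence.

I'd work through these in order:

1. The groups may be mixed. Ask the lab how both the pilot and current cases were diagnosed. If it was culture, run ipaH qPCR on all 110 extracts, with a standard curve and an inhibition control. Set the cutoff beforehand and analyse load too, since weak positives may be incidental carriage. The target also detects enteroinvasive E. coli. If everyone already had PCR, move this down the list.

2. Age or treatment may be masking the effect. The gut community changes enormously between six months and five years. Colour the ordination by age, then fit age, antibiotics, breastfeeding, days of illness and extraction batch alongside diagnosis, using adonis2 with by = "margin".

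3. The pilot may have overstated the difference. Small studies often do, and healthy controls or more dysentery cases would have sharpened the contrast. Reprocess it with the current pipeline, and see whether a few children or one batch drove the result.

4. Bray-Curtis may be missing a narrow signal. Diarrhoea of many causes produces similar shifts, and 16S cannot separate Shigella from ordinary E. coli. Try Aitchison distance and ANCOM-BC2, reporting them as secondary analyses.

You can phone the lab and refit the model today, while the qPCR needs only a few plates. If no DNA or stool remains, compare confirmed cases with age-matched children who had non-bloody diarrhoea and another identified pathogen.

Should the groups still overlap after relabelling and adjustment, I'd report that. An R-squared of 0.01 is about what chance gives with 110 samples, and any real community-wide difference may simply be small.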